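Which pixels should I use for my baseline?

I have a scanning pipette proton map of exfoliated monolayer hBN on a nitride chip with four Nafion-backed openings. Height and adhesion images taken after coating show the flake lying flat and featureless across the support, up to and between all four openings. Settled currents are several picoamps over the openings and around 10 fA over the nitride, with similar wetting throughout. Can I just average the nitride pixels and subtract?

Yes, that is the right baseline for this sample.

Supported pixels can become a poor blank when a wrinkle leaves a cavity that connects them to a polymer-backed opening, even one outside the current map. Protons may then cross the crystal and run along the cavity, probably in water, adding real signal to the supposed background. Your images show no ridges to provide that route. They were taken after coating, which is when wrinkles could have appeared, and they cover every opening. Your nitride reading is also at the usual noise floor.

Select the supported pixels, leaving out those where the meniscus would overlap a rim, since rims can be active. Average their settled currents with the signs retained, and subtract that mean from each pixel over the openings. Quote the standard deviation of the same supported pixels as your noise, and summarise rims separately from the interiors.

With picoamp signals and a baseline near 10 fA, the correction will be under one percent. You need no further imaging before going ahead.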